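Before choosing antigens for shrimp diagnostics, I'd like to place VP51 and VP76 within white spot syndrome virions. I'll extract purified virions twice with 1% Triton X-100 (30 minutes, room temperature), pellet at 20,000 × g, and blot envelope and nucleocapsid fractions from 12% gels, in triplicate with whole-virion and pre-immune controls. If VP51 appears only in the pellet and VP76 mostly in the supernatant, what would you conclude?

Let's follow each protein out of the virion. Triton dissolves the lipid envelope and sends its proteins into the supernatant, while the large, dense nucleocapsids sediment at 20,000 × g. Both proteins run well on a 12% gel, and the whole-virion and pre-immune lanes help establish that we are following the right bands.

Could VP51 be an envelope protein carried into the pellet? If stripping were simply incomplete, we would see it in both fractions. To find it only in the pellet, two rounds of 1% Triton would have to release essentially none of it while releasing most of VP76, so ordinary carry-over is a poor explanation. It would have to be specifically and firmly attached. This virus does have a tegument whose proteins can stay with the nucleocapsid in low-salt detergent, which limits how finely we can place VP51, but it would still belong to the material beneath the envelope.

Now we follow VP76. Could it reach the supernatant on broken or unpelleted nucleocapsids? Most of them would have to stay there, and they should bring VP51 with them. The absence of VP51 from that fraction argues strongly against this. A small VP76 remainder in the pellet is what we would expect from trapped liquid or slightly incomplete extraction, provided we load equal virion equivalents and keep both extracts.

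We would therefore conclude that VP51 is nucleocapsid-associated and that VP76 belongs to the detergent-soluble envelope fraction. Reprobing for VP28 would cheaply confirm envelope removal, and a high-salt extraction would separate tegument from capsid if that distinction matters. For diagnostics, VP51 is a candidate for lysed samples, while VP76 is the one to try for capturing intact virions, once we have checked that its epitopes are exposed on the surface.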